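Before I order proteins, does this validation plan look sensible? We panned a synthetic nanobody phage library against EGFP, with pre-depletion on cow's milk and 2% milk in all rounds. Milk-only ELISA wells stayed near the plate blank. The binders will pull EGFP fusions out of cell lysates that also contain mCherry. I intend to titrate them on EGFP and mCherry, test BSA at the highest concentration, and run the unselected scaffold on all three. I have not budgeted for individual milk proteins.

Yes, order what you have listed. A purified milk protein belongs at the top of a panel when it is related to the target by sequence or fold. That happens with lysozyme, whose relative α-lactalbumin is abundant in milk. Depletion cannot be trusted to remove clones recognising both, and an unrelated control will not expose them.

Your target is EGFP, and cow's milk contains no member of the fluorescent protein family. There is therefore no blocker homologue to buy. Your quiet milk wells also give you no other reason to investigate the blocker.

The relative that matters is the one in your samples, and you have already chosen it. Titrate each nanobody on mCherry and EGFP in the same assay orientation, going low enough to get below saturation, and fit the same model. Report Kd(mCherry)/Kd(EGFP). If mCherry gives no response, state the highest concentration tested and give the selectivity as a lower bound. BSA will check for stickiness, and the unselected scaffold will show whether binding was acquired during selection. Then take the selective clones into your pull-downs.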